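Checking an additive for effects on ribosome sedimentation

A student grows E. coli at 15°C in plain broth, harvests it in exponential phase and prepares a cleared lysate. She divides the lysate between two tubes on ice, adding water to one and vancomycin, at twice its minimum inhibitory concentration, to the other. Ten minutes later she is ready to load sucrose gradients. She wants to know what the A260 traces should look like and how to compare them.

Both traces should show the ordinary 30S, 50S and 70S peaks, and a direct overlay is the right comparison.

Vancomycin can complicate a profile when living cells spend about a generation in it at low temperature. A particle may then appear near 40S, where large-subunit precursors also run. The evidence is limited, and the suggested cause, drug-induced lysis, is unconfirmed. Such a peak needs tests of timing, composition and maturation before anyone calls it a precursor. Here, however, the antibiotic went into a cleared extract. No growing cell ever met it, and there was no wall synthesis for it to disrupt. The standard procedure is therefore sufficient.

1. Prepare matching gradients, for example 10–40% sucrose, from one batch of buffer. Keep magnesium the same in both, typically 10 mM, because low magnesium separates 70S ribosomes into subunits.

2. Layer equal volumes of the two samples on top. They came from one lysate, so this gives equal amounts of ribosomes.

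3. Spin both in the same rotor at 4°C, using a run that resolves the two subunits.

4. Record A260 along each gradient and subtract the trace of a blank gradient. Disregard the absorbance at the very top, where small molecules remain.

5. Assign the peaks from the water sample. They occur in the order 30S, 50S and 70S from the top, followed by any polysomes.

6. Integrate each peak with the same boundaries in both traces, and divide its area by the total ribosomal area.

7. Repeat with independently prepared lysates, and judge any difference between the tubes against the variation among repeats.

If the proportions agree, the student can report that vancomycin does not detectably alter sedimentation in this extract at this concentration. She needs neither a labeling time course nor a washout experiment to support that conclusion.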